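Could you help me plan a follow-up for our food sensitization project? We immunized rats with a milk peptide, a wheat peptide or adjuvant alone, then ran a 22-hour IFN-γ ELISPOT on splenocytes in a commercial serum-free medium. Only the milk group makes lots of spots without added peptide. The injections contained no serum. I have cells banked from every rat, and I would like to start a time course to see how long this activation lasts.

Your "unstimulated" cells spent 22 hours in a proprietary medium that may contain proteins. One immunogen can prime cells that react to an ingredient, even when injections are serum-free and other groups stay quiet. Test that before committing more rats.

Prepare RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, without serum, albumin or substitutes. Its support comes from limited mouse work, so first confirm that rat cells remain viable and respond to a positive control. Stay within 24 hours.

Next, divide every rat's thawed cells between RPMI and your original medium, so both arms share the effects of freezing. Run no-peptide, irrelevant-peptide and matching-peptide wells, starting at 400,000 cells and 20 µg/mL peptide diluted in the corresponding medium.

Compare backgrounds and matching-minus-no-peptide counts rat by rat. If only the commercial medium gives background and recall survives in RPMI, report medium dependence and switch every group. Losing both calls for rechecking cell health. Background in both would make your time course reasonable, although activation would remain unproven.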